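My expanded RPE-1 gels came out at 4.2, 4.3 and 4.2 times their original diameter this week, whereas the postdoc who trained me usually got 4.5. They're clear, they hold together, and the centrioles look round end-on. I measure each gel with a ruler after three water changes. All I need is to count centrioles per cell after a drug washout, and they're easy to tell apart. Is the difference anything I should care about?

No, your gels are fine. An expansion of 4.2 to 4.3 is normal for this kind of gel, and your three agree well. Small differences in sodium acrylate batch, water purity or ruler reading could easily explain the gap. It costs you only about 5% in resolution, which won't affect a count of centrioles you can already tell apart.

Carry on with the same protocol, and keep noting each gel's factor in case you want to report sizes later. When counting, take stacks through the whole cell and check in z, since a young procentriole can hide above or below its parent.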